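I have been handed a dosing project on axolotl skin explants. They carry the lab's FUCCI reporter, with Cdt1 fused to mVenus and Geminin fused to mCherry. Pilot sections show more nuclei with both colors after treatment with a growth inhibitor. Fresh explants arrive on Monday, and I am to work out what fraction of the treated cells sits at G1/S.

Color won't settle this, because axolotl FUCCI is double-positive at G1/S and again from late G2 through mitosis. I need EdU present until fixation, for longer than G2 plus M, but not so long that labeled daughters reach G1/S. Then I can score unlabeled double-positives as G1/S, since they haven't started replicating, and labeled ones as G2/M. The inhibitor could stretch G2, so I must confirm that mitoses are labeled. Other labs' results on the second window are mixed, so I'll also track live skin cells through a cycle.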